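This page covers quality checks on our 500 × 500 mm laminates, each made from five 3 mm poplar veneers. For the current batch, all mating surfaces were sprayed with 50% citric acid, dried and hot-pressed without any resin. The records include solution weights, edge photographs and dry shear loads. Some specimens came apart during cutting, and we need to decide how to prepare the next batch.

Shear readings reflect bonds formed when hot citric acid esterifies lignin and carbohydrates in tightly touching veneers. Open joints therefore look like a call for more acid, yet two coated faces can themselves produce this failure. Change the lay-up first.

1. Treat just one surface per joint, so that acid always contacts plain wood. Apply 33.5 g of the solution (134 g/m²) to the tops of four smooth veneers, leaving a fifth unsprayed.
2. Guard the backs against drift and label the tops, since overspray or inversion can recreate a double coating.
3. Drive off water at 60 °C for six hours. Pile the veneers label up, with parallel grain, beneath the unsprayed one.
4. Close and cure the joints at 180 °C with 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes).
5. Confirm intact edges and dry shear of at least 1 N/mm². Support for this rule is qualitative, and excess dose may be the real cause. To check, include replicates with half and full doses on both faces.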